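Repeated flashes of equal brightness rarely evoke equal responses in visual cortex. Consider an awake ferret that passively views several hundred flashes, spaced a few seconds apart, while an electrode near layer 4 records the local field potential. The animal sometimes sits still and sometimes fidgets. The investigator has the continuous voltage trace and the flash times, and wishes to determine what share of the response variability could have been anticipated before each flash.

Fit the frequency band of the state measure separately for every recording. From two seconds of prestimulus signal, compute R = power(a–b Hz) / power(1–50 Hz), trying several lower limits from 1 Hz and upper limits from 5 to 40 Hz or beyond. The traditional 1–5 Hz numerator suits anesthesia, whereas waking states also differ at faster frequencies. In mouse barrel cortex, it can hide about a third of the variance these predictors could explain.

Combine each R with onset level, defined as the final 10 ms average minus the average 1000 to 200 ms before onset. Use both to predict two principal component weights of the early, onset-subtracted response, for example by regression. Adapt the 25 ms window used for whiskers to the longer visual latency, and filter causally.

Choose the band by five-fold cross-validation within 70% of trials, then report it with variance explained on the remainder. The benefit is unestablished in ferrets, so verify that it beats 1–5 Hz by over two resampling standard errors and that shuffled data predict nothing.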